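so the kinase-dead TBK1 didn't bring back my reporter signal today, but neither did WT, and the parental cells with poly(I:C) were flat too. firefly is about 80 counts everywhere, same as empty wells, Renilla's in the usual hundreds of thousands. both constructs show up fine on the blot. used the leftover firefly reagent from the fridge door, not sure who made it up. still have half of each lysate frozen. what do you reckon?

My bet is dead firefly reagent. Even unstimulated reporter should read above empty wells, and luciferin mixes go off in the fridge. Your Renilla says transfection and lysis worked, so this run tells you nothing about TBK1 yet.

1. Make fresh firefly reagent, or thaw a trusted aliquot from the minus 80, and bring it to room temperature.
2. Test old and fresh reagent on a previously positive lysate or recombinant luciferase. Failing that, use a little of your parental poly(I:C) lysate. Pipette by hand and read immediately. Signal with only the fresh reagent settles it.
3. If that works, thaw the remaining lysates, mix, and reread both luciferases with your usual volumes.

If both reagents work by hand, suspect an unprimed or blocked firefly injector. If a known positive fails with both, check the reader's firefly settings, including filter and read timing.

If the positive glows but your lysates stay blank, the firefly plasmid was probably left out, or the prep is wrong. Repeat the transfection with a verified prep and include a constitutive firefly control.

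On the reread, look for induction in the parentals and rescue by WT before interpreting the kinase-dead, which should stay near baseline. Freeze the new reagent in dated, single-use aliquots away from light.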